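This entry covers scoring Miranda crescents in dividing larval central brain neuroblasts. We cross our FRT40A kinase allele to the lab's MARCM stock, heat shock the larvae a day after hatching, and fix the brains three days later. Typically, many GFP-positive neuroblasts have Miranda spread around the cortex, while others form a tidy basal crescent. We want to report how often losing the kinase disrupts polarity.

Most people would first divide the abnormal green neuroblasts by all the green neuroblasts scored. That can underestimate penetrance, because neuroblasts can heritably shut off tub-GAL80 without recombining and so become green while still heterozygous.

1. Stain for the kinase, or use a GAL4-independent marker distal to FRT40A on the GAL80 arm. This is the essential step, since loss of that signal identifies mutants and GFP does not.
2. Use one GAL4 copy, because another increases false labeling.
3. Rear unshocked siblings to the same age on the same food and at the same temperature, since conditions affect background. If possible, include shocked larvae without FLP to separate silencing from leaky recombination.
4. Count neuroblast clones per lobe, including empty lobes. The unshocked mean divided by the induced mean estimates the false fraction for our stock.
5. Decide genotype with Miranda hidden, so that a tidy crescent never causes an exclusion.
6. Report penetrance among confirmed mutants, along with the number rejected. Only normal crescents in confirmed mutants call for explanations such as redundancy.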